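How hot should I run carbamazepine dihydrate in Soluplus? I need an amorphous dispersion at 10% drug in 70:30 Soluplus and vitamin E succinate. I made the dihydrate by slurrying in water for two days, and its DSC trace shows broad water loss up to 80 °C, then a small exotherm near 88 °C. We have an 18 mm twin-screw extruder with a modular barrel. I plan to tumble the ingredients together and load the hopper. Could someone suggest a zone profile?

Best answer: Change where the drug enters before you tune the profile. Melt the carrier first, cool it, and add the dihydrate just ahead of a strong kneading block.

Your exotherm suggests that losing water leaves the drug briefly disordered, after which it recrystallizes. Polymer can take up that disordered material at low temperature, but only if it is already fluid. In a tumbled blend, the drug can finish both changes while the Soluplus is still stiff, leaving you with ordinary anhydrous crystals to dissolve.

1. Confirm the dehydration range and exotherm for every batch. Similar diffraction patterns do not guarantee similar thermal behavior.
2. Feed only Soluplus and vitamin E succinate at the throat. Melt them at 140 °C through two kneading blocks.
3. Set the drug port, remaining barrel and die to about 60 °C, within dehydration but below recrystallization. Probe the arriving melt, since it may be 5–10 °C hotter. Use rheology and torque to check that your plasticizer level gives roughly 1,000–10,000 Pa·s.
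4. Keep the drug fully hydrated, because anhydrous crystals act as seeds. Meter it from a second feeder at dry throughput × drug fraction / (1 − hydrate water fraction). At 6 g/min, that is 6 × 0.10 / 0.868 = 0.69 g/min, alongside 5.4 g/min of carrier.
5. Put a 90° kneading block immediately after the port, then long-pitch conveying elements. Start at 200 rpm, aiming for about one minute from port to die.
6. Run anhydrous drug identically as a control. Examine both by polarized light microscopy, which catches crystals that DSC and diffraction miss.

If crystals persist, mix earlier and harder or reduce the loading before adding heat. Do not expect the released water to thin the melt. Experience is limited to this drug and matrix, and you will need to establish residual water, dissolution and storage stability yourself.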